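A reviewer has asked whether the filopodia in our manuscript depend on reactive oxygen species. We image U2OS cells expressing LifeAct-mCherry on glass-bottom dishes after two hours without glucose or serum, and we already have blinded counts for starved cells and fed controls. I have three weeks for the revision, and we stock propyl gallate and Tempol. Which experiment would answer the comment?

The standard reply is to add an antioxidant and look for fewer filopodia, but that can produce a false negative here. Propyl gallate at 20 µM gives starved U2OS cells more filopodia. The likely reason is dismutase-like conversion of superoxide into extracellular H₂O₂, the species that signals. Tempol could do the same.

Order catalase and build the figure around it. Repeat your starvation with no enzyme, 60 µg/mL catalase, and heat-inactivated catalase. Alongside, keep cells in complete medium for two hours with or without 0.2 mM H₂O₂. Add propyl gallate dishes under fed, starved, and starved-plus-catalase conditions, with matching ethanol controls. Avoid antioxidant antifades during imaging.

Report (starved − starved with catalase) / (starved − fed) from each repeat's mean counts as the fraction inhibited, and present length separately.

Suppression by catalase together with induction by peroxide supports extracellular H₂O₂ as the mediator. If catalase also erases the gallate boost, your case is stronger, but describe the dismutase explanation as an inference. Should catalase fail, tell the reviewer that intracellular species remain untested.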